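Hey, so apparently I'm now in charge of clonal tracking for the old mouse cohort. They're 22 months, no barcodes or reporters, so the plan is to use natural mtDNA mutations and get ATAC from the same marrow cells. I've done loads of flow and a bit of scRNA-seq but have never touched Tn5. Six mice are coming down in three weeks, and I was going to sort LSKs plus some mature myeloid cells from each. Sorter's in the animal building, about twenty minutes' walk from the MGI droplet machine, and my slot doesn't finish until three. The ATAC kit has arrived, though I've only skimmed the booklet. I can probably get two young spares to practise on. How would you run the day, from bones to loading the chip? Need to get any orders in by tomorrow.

I'd sort live, carry the cells over on ice, and fix beside the MGI machine. Use a whole-cell prep in place of the booklet's nuclei isolation, avoiding Tween and digitonin, which strip out mtDNA. Assuming it's a DNBelab C4, fix in methanol. The 10x mtscATAC-seq protocol's formaldehyde recovers much less mtDNA there, possibly because crosslinks obstruct PCR in the droplets. Do two mice a day if you can.

- At 8, crush legs and hips in cold PBS with 2% FBS. Set aside marrow for myeloid cells, lineage-deplete the rest, and stain.
- From 12 to 3, sort all the LSKs and 50,000 to 100,000 monocytes per mouse. Neutrophils give poor ATAC.
- At 3:30, fix washed cells in 1 mL of precooled absolute methanol for ten minutes on ice. Spin at 300 × g for five minutes at 4°C and wash gently in 1 mL of cold PBS.
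- At 4:15, permeabilize for ten minutes on ice in 100 µL of 10 mM Tris pH 7.5, 10 mM NaCl, 3 mM MgCl2, 0.1% NP-40 and 1% BSA. Wash without detergent.
- Count, tagment per the booklet, and load around 6. Allow time to reach the first stopping point.

Order absolute methanol, those buffer ingredients, depletion beads, antibodies, viability dye, low-bind tubes and 40 µm tip strainers. Check whether chips and indexes come separately.

Rehearse fully on the spares next week, checking LSK recovery after fixation, and sequence quickly, aiming for 20× mtDNA per cell with good TSS enrichment. Expect to lose half your cells, so use a swinging bucket. Informative mutations can be sparse even in old mice, and frozen tail from each will help exclude inherited variants.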